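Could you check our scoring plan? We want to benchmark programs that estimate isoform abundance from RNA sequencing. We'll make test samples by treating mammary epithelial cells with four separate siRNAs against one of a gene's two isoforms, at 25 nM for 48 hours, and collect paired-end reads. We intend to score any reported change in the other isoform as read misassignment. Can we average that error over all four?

Before averaging, look at where your true value comes from. It is assumed from what the treatment was designed to do. Inside a responsive system, things related to the target can change too, and an instrument that correctly detects this will look faulty.

Your assumed constant is the second isoform. It often really does rise or fall under an siRNA that doesn't match it, generally by less than the target. The direction is reproducible for a given siRNA but differs between them, and the proposed explanation, compensatory regulation, remains unproven. You could thus penalise an accurate program and reward one that flattens small changes. Averaging signed changes could also cancel real, opposite shifts.

Build a measured reference for each siRNA. Reserve some of every RNA sample for qPCR of both isoforms and a shared region, using three independent transfections and duplicate non-targeting control transfections. With target and sibling levels T and S relative to control, check that the shared region is near fT + (1 − f)S, where f is the target's baseline share. Score each program against that siRNA's measured T, S and T/S, and only then average the absolute errors.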